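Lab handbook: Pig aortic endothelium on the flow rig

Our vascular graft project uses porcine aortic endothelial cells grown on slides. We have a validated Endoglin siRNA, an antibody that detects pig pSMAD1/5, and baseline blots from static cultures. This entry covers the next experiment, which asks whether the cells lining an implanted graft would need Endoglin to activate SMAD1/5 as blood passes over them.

Most people would first starve the cells and shear them briefly in 0.2% serum. That leaves only about 1–30 pg/mL BMP9, below ALK1's half-maximal point near 50 pg/mL, and can exaggerate the need for a ligand-capturing co-receptor.

1. **Keep the main cultures unstarved in 20% serum, including static controls.** This matters most, because grafts see ligand-rich blood. Check whether extra BMP9 still raises signaling, since lots vary.
2. **Shear control and knockdown cells at 1 and 30 dyn/cm².** To limit detachment, precede long high-shear runs with an hour at 2.5, then 30 minutes each at 5, 10 and 20.
3. **Harvest at 30 minutes and 24 hours.** In ligand-rich HUVECs, knockdown has no detectable early effect but later raises pSMAD1/5.
4. **Add long runs with medium preincubated for 30 minutes with 50 ng/mL ALK1-Fc.** Trapping BMP9/10 tests whether any excess needs ligand.
5. **Starve extra slides for four hours, then shear for 30 minutes in 0.2% serum.** These reveal dependence under scarcity.

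Claim a requirement only if knockdown impairs signaling in rich medium. The evidence comes from human cultures, so establish the pig pattern yourself.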